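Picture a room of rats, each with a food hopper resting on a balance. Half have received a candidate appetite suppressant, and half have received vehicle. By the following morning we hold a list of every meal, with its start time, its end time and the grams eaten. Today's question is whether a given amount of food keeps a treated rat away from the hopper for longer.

These records come from a gut that fills quickly and drains slowly, so rats often begin eating with earlier food still inside. A small snack can therefore leave a rat very full. Divide the next interval by that snack's weight, and you credit it with the leftovers' effect, plus whatever time the rat would have waited anyway.

So we track fullness, x, in grams. Start at zero after a long pause. Across each gap, x becomes max(0, √x − k × gap/2)², and each meal then adds its weight. Use one k for everybody: if x₀ grams clear in time T, k = 2√x₀/T.

Now regress each complete interval on fullness at the end of the preceding meal, using `interval ~ fullness * group + (1 | animal)`, separately for light and dark. The intercept estimates baseline waiting, and the slope estimates extra delay per gram. Compare slopes, and predicted intervals at equal fullness.

Remember that we modelled fullness. A drug that slows emptying can mimic greater sensitivity to it, and only measuring emptying will separate the two.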